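How do you know that a signal is gone if you've never looked? Take a spider that has spent years on a shelf in 95% ethanol. Few would bother extracting its RNA. Yet such animals can supply sequences for thousands of genes, probably because dehydration slows decay, and because fragments suffice.

Or take the protein p53, bound to a short piece of DNA. Add a fixative that barely reacts with DNA, then detergent, and surely the DNA falls off? Some stays, and runs with the protein on a cold gel. We don't know what holds it.

What unites these cases is that enough survives to answer the question. Now try a botanical problem.

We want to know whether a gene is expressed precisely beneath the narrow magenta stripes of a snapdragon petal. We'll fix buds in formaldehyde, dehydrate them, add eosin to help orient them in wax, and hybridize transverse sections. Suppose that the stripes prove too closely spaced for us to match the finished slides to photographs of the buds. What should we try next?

You might suggest better photographs. But why are we using a stand-in at all? We've given up on the pigment, as others give up on the spider's RNA or the bound DNA, and we may be rinsing away our best map.

It happens that snapdragon's magenta and yellow patterns can withstand fixation, dehydration and embedding. Nobody knows why. They disappear during dewaxing and hybridization, so here we must also look at the right moment. Drop the eosin, which could mask them, and put a trial section under brightfield, wax and all. If you see stripes, photograph every section before dewaxing. Then hybridize, photograph the same fields, and superimpose the pairs using distinctive cells.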